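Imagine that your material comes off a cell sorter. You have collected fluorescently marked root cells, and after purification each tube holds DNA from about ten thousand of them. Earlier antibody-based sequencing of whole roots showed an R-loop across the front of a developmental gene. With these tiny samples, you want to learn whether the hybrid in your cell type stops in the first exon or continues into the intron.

The customary move is restriction digestion before the pull-down, but then most peaks end wherever a recognition site happens to lie. Exon and intron may come down together.

Use mung bean nuclease. It strips away the displaced strand and cleaves the junction, and the hybrid largely survives. You might expect S1 to do equally well, but it can displace boundaries and distort the stranded map, so keep it away from your precious samples.

The standard reaction is 5 U in 100 µl at 37 °C overnight. For scarce material, stop at two hours. Extract with phenol-chloroform and shear to about 250 bp. Attach the first adapter of your single-stranded library before S9.6 capture, and do the extension on the beads. Then look for stacked read starts.

At your input, expect signal at nearly all established peaks. With a hundred cells, expect to miss more than half. Include an RNase H control, which should be blank, and verify a known synthetic junction, because support for single-base precision is limited.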